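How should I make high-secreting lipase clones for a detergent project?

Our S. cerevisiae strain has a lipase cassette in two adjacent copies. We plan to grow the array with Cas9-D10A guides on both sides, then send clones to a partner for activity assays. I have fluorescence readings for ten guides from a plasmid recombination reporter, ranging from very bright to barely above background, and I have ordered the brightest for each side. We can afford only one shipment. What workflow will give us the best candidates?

Best answer: Use one of your bright guides with a middling or dim guide on the opposite flank, and verify their strengths in your actual strain before making clones.

Solo activities do not add predictably. Two strong nicks can fall short of their combined solo rates or produce no expansion, which would waste your shipment. A strong and moderate pair can reach roughly two to three times the sum, and even a nearly silent partner can help greatly. Breaking both ends at once might hinder repair, but that remains a guess.

Start by shortlisting from your reporter, which is a better predictor than guide-scoring software. Look for a partner with around a third to half of the strong guide's activity, and add a dim one. Express both guides of each pair, and make sure the repeat contains a replication origin, which helps expansion.

Next, run every guide by itself, the pairs and a guide-free control in the final construct. A bright guide can turn out weak at its chromosomal position and still be a useful partner. Since you have ordered the two brightest, include that pair for comparison. The case against such pairs comes from only a few combinations in yeast, and no ideal ratio is known.

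Induce three or more replicates for about three days, measuring mean copies by qPCR before and after. Then calculate the following:

- Generations equal the sum of log2(final density / initial density) over all passages.
- Rate equals (final copies − initial copies) / generations.
- Synergy equals the pair's rate divided by the sum of its solo rates.

Assess the interaction by two-way ANOVA with a multiple-comparison correction. Pick by rate, because small denominators flatter synergy. Should copy number barely move, try a weaker guide on one side.

Lastly, check tandem structure by long-read sequencing and ship clones with varied copy numbers. Let lipase activity decide, because secretion can peak well below maximum dosage.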